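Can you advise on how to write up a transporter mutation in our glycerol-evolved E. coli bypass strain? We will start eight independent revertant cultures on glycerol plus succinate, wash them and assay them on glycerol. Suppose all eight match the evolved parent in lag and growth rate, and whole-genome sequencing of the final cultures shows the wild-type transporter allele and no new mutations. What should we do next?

A revertant can grow without the evolved allele by acquiring another mutation that does its job. That is how glycerol-containing precultures can mislead, and the usual signs are uneven growth among replicates and new changes in the restored gene.

In the outcome you describe, every culture behaves like the parent, and the genomes of the grown cells show the restored allele with nothing new. Suppressors are therefore excluded, and there is no reason to repeat the work with another starter medium. Present the individual curves with the sequencing, and report the transporter mutation as dispensable for glycerol growth in this strain.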